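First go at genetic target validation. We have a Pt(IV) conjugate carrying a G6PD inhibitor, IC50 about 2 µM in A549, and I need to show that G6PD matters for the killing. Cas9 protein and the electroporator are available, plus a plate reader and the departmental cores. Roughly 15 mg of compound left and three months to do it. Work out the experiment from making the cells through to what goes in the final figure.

I'd compare knockout and rescue cells, asking whether the conjugate loses its advantage over platinum alone.

1. In weeks 1 to 3, electroporate Cas9 with two early-exon guides separately, plus a non-targeting control. Use pools, confirming over 80% loss by sequencing, immunoblot and activity.
2. By week 7, add back guide-resistant G6PD or empty vector.
3. By week 10, run three independent 72-hour dose responses with conjugate, cisplatin, inhibitor, their mixture and ideally an inhibitor-free Pt(IV). Use SRB, since MTT depends on NAD(P)H. Budget 5 mg.
4. Finally, measure NADPH/NADP+, platinum uptake by ICP-MS, and intact conjugate and released inhibitor by LC-MS in each line at 6 and 24 hours. Pt(IV) needs reduction, so losing G6PD's reducing power could slow release and mimic target dependence. Evidence on which reductants matter is mixed, so check release directly.

The figure shows knockout validation, curves, IC50s, NADPH, uptake and release. If G6PD matters as the target, knockout should sensitise to cisplatin and narrow the conjugate's advantage despite comparable uptake and release, with rescue reversing both effects. If knockouts grow poorly, use siRNA.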